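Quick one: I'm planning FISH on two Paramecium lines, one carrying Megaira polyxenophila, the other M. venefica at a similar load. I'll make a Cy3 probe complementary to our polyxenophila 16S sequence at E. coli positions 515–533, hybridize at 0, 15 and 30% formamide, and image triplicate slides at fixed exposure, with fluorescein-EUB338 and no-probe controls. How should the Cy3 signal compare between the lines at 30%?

Positions 515–533 are the binding site of the universal 515F primer, one of the most conserved stretches of small-subunit rRNA. Copying it from your own polyxenophila sequence won't make it specific, because M. venefica almost certainly has the same 19 bases.

Formamide distinguishes targets by melting mismatched duplexes before matched ones. With no mismatch, there is nothing to distinguish, and this GC-rich probe should stay bound at 30%. Raising the concentration further would just dim both lines together. Given similar symbiont loads and ribosome contents, I'd expect essentially the same Cy3 signal in both lines.

The probe should also label food bacteria and any other symbionts. The site is conserved in eukaryotic 18S rRNA too, so Paramecium's own ribosomes will probably give a strong cytoplasmic signal that may obscure the bacteria. EUB338 will confirm that bacteria are present and accessible, and the no-probe slides will show autofluorescence, but neither makes the Cy3 signal species-specific.

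Before ordering, align the two Megaira sequences and choose a variable region with at least two mismatches, preferably near the middle of the probe. Check it against SILVA and the host 18S, and add an unlabeled competitor matching venefica if the difference is slight. Then run your formamide series, extending it above 30% if needed, with the venefica line as the negative control.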